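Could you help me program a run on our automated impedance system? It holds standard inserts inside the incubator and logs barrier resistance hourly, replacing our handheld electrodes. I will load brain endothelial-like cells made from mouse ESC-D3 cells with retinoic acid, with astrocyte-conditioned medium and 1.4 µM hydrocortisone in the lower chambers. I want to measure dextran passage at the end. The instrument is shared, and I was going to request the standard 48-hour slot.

Request eight days, and put the dextran assay on day 7 or 8. Hourly logging does not change how fast the cells tighten. A 48-hour slot suits many human iPSC models, but yours will still be below half their final resistance on day 3, and they level off at around 400 Ω·cm² after a week. A short run would show only the start of the climb, which is easily mistaken for a failed culture.

Prepare the inserts with 80 µg/mL collagen IV and 20 µg/mL fibronectin, as laminin-511 yields about half the resistance. Plate 1 × 10⁶ cells/cm². Maintain all-trans retinoic acid at 10 µM from endothelial differentiation through the run, since cultures lacking it stall near 100 Ω·cm². Give one position to a coated cell-free insert for background correction.

Pause for a medium change each day, and judge the trend from readings taken just before feeding. If eight days are unavailable, grow the inserts in an ordinary incubator and book days 5–8. Add dextran once the trace is flat and reads at least 300 Ω·cm².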